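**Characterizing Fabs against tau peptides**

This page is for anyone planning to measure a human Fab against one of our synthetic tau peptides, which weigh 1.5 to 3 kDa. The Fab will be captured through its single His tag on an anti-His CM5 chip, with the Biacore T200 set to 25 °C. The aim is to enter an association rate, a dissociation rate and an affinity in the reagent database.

Fit association and dissociation separately. On this surface, some Fab-peptide pairs give a response that turns downward during injection at high concentrations, which a global 1:1 model cannot describe. The procedure below sacrifices some data and may leave some bias, but it gives reproducible constants. Step 2 matters most.

1. **Run a two-fold peptide series in duplicate and double-reference it.** Subtracting the reference cell and a buffer blank removes bulk shifts and ordinary drift. The downturn remains because it depends on peptide, which even a Fab-loaded blank lacks.
2. **Inspect the highest concentrations and cut each association before any downturn.** Low concentrations and some pairs are spared, so a clean dilute trace or a previous Fab is no guide.
3. **Fit each retained rise to y = Beq × (1 − exp(−kobs × t)).** Here Beq is the plateau and t is the time since injection began.
4. **Plot kobs against peptide concentration.** The observed rate increases linearly with concentration, and the slope is kon.
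5. **Fit dissociation to its own exponential for koff.** Ordinarily constrain it to zero. Allow a free offset when the artifact shifts the final baseline, since the wrong endpoint distorts the rate.
6. **Calculate KD = koff/kon.** When the kinetics are too fast to fit, use the pre-downturn plateaus in Beq = Bmax × C/(KD + C), where C is concentration and Bmax is the saturating response.
7. **For a troublesome series, compare the unsubtracted active and reference traces at the top concentration with a Fab-loaded blank.** Peptide accumulating on the reference requires a better reference or buffer, because trimming would conceal over-subtraction. An active trace falling faster than the blank during injection probably reflects Fab loss, so confirm important values with a more stable attachment.
8. **Enter the constants in the database.** Include each cutoff time and any offset so that others can repeat the fits.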